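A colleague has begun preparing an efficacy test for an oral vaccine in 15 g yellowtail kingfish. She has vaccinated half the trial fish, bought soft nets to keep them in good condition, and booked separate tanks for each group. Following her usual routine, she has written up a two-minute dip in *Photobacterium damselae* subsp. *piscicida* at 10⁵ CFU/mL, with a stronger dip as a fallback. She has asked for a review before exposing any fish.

The main weakness is that the bacteria have no reliable way in. They appear to penetrate intact kingfish skin and mucus poorly, so short dips produce sparse, irregular deaths even at 10⁷ CFU/mL. Her fallback would probably also leave too few control deaths to show protection. A small, uniform wound makes mortality respond to dose, so she should revise the procedure as follows.

1. Make sure the ethical approval includes wounding. Mark the groups, allowing two to three weeks for any implanted tags to heal.
2. About three weeks before challenge, run a pilot at 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL. Use roughly 20 wounded, unvaccinated cohort mates per dose in two tanks, plus intact fish for comparison.
3. Check that mortality increases with dose in both replicates, and pick the level giving 60–80%, provisionally 10⁶–10⁷ CFU/mL.
4. On challenge day, anesthetize each fish and make a single 1–2 mm scalpel cut on its tail. The operator should be blinded and treat both groups alike.
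5. Transfer fish promptly to the aerated seawater bath for two minutes, and confirm its concentration by plate count.
6. Put equal numbers from both groups in every tank at about 22°C, logging accidental injuries. Separate housing confuses tank and vaccine effects, and uninjured fish are rarely infected by tankmates.
7. Since freshly cut fish may be more vulnerable, hold wounded, sterile-bath controls in the shared tanks and on separate water. These distinguish transmission from handling losses.
8. Euthanize moribund fish, and examine them and the survivors by kidney culture and PCR.
9. Compute relative percent survival as 100 × (1 − vaccinated mortality/control mortality).

The pilot matters because the evidence for wounding is narrow and does not extend to vaccine protection. A cut may also conceal immunity acting in the skin. If wounding is refused, intraperitoneal injection gives dose-dependent mortality too, although it likewise bypasses that barrier.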